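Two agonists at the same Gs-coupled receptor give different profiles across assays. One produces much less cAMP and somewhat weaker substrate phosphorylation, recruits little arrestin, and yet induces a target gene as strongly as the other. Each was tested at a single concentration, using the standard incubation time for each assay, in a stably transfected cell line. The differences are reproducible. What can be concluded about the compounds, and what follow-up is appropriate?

You can conclude that the compounds differ, but not yet that either is biased. My best bet is that the weaker one is simply a partial agonist. Amplification lets a little cAMP activate much of the PKA and saturate transcription, whereas arrestin recruitment has little amplification and exposes low efficacy. Lower potency could give the same pattern, since one concentration may mean very different occupancies.

Timing is the next possibility. An agonist that desensitizes the receptor less could sustain a small cAMP signal and catch up over the hours of a gene assay. True bias or compartmentalized signaling becomes worth pursuing once these explanations fail.

I would follow up in this order:

1. Run full concentration-response curves in every assay, using about ten half-log steps and a reference full agonist. Start with cAMP and arrestin. Lower potency gives a rightward shift with the same maximum, while partial agonism lowers the plateau in the less amplified assays.
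2. Measure time courses, roughly 1 to 60 minutes for cAMP, phosphorylation and arrestin, and 0.5 to 6 hours for mRNA. Omit IBMX, which obscures cAMP kinetics, and match temperature and medium where possible.
3. Confirm that gene induction disappears with a selective antagonist and in parental cells, to exclude an off-target action.
4. Reduce receptor reserve with a low-expressing clone or an irreversible antagonist. A partial agonist should lose its maximal gene response first.
5. Fit the operational model and compare ΔΔlog(τ/KA) between pathways, with confidence intervals. If arrestin recruitment is too small to fit, use a more sensitive assay, since an undetectable response does not establish bias.

For a quick check, add a saturating concentration of the weaker compound to an EC80 of the stronger in the arrestin assay. Inhibition shows that it occupies the receptor with lower efficacy.

If a bias estimate persists across time points, confirm it in cells expressing the receptor natively before investigating mechanism.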